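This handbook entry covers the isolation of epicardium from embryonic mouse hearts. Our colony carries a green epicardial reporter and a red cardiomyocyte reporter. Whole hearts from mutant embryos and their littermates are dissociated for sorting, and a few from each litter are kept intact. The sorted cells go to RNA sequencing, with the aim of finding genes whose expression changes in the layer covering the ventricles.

Find out where any green cells with weak red signal sit before deciding to discard them. In larval zebrafish, some ventricular epicardium shows a myocardial reporter faintly, so a green-only gate depletes that region. The evidence covers one reporter combination at one age, and the cause is unknown. Our mice need their own check.

1. Run unlabeled hearts and each single reporter, then display red intensity for every live green singlet. These controls separate weak signal from autofluorescence and spillover.
2. Image intact hearts of the same embryonic day, using confocal settings that detect faint red. Count green-only and dual-color cells by region in single optical planes, since projections merge epicardium with underlying muscle. This step matters most, because the sorter cannot report where a cell lived.
3. If the dual-color cells are epicardial, collect them with the green cells or in their own tube. Dropping them could remove the very region under study. If epicardium has no red signal, use a strict gate. Take red, green-negative cells as cardiomyocytes.
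4. Calculate what exclusion would cost. For V ventricular cells, O epicardial cells elsewhere and a ventricular fraction f rejected, the nonventricular share moves from O/(O+V) to O/[O+(1−f)V], given equal recovery. Trim away other regions before digestion if you need ventricle alone, because a wider gate still admits them.
5. Log the dual-color fraction for each sample and compare it with the images. A large excess at the sorter suggests doublets.
6. Match ventricular coverage between genotypes where feasible, since different regional mixtures can resemble gene regulation. Confirm that the matched mutants still have the phenotype, because matching can favor mild cases.
7. Verify high epicardial and low sarcomeric expression against the cardiomyocyte tube. This tests purity, although markers shared across regions cannot establish that the ventricle was fairly sampled.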